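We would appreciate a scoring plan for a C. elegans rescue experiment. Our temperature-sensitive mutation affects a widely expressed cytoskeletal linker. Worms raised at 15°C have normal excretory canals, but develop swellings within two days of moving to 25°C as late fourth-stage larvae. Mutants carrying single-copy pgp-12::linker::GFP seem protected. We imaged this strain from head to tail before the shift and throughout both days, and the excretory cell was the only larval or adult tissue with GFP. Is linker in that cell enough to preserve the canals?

Most people would begin by comparing shifted mutants with and without the transgene and reading protection as action in the excretory cell. That is the right approach here.

Such reasoning becomes uncertain when canals are scored at hatching, because pgp-12 reporters are also active in other embryonic tissues while outgrowth is beginning. Your worms pass through that period at the permissive temperature. They lose linker function only after the late larval shift, when you have seen the rescuing protein confined to the excretory cell. You can keep your driver and proceed as follows.

1. Grow wild type, mutants, transgenic mutants and wild type carrying the transgene at 15°C. Use the same canal marker in all four, in a color distinct from GFP.
2. Pick late fourth-stage larvae by vulval shape, so that differences in growth rate do not affect staging. Confirm that their canals start out normal.
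3. Move half of each group to 25°C and leave half at 15°C. Keep all plates well fed, and house the shifted genotypes together.
4. After two days, image the original animals with identical mounting and settings. Take care to exclude their offspring.
5. Define a swelling before scoring, then score coded images using only the canal marker channel. Record whether each animal is affected, along with canal length relative to body length.
6. Repeat on separate days. Estimate the difference in the affected fraction between shifted mutants with and without the transgene, giving a confidence interval that accounts for day. Compare with wild type to judge whether rescue is complete.
7. Check that unshifted mutants and transgenic wild type remain normal, and present your expression images with the results.

If protection holds, report that linker expression in the excretory cell is sufficient to maintain the canals after the shift, supporting a cell-autonomous role at that stage.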